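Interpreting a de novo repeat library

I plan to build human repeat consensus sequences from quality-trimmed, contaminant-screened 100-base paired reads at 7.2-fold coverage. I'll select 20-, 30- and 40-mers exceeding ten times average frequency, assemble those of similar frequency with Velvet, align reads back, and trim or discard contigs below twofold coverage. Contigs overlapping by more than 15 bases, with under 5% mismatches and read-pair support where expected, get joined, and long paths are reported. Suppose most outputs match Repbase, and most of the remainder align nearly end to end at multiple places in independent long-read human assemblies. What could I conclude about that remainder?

Let's put the depths on the board first. A 100-base read holds 81, 71 or 61 k-mers at our three sizes, so 7.2-fold coverage gives single-copy counts of roughly 5.8, 5.1 and 4.4. Ten times that is about 45 to 60, which unique sequence essentially never reaches by chance. Error k-mers could lower the average and soften the threshold, but we're still selecting multicopy sequence. A ten-copy repeat attracts roughly 70-fold read coverage, so the twofold filter removes only badly supported contigs.

Could we be building chimeras? A 16-base match occurs by chance about once in four billion comparisons, which is rare among our contigs, but related repeats share sequence far more often, and read pairs only check a few hundred bases around a join. Some false long paths are therefore plausible. However, a false join would align to independent assemblies in separate pieces. Ours align nearly end to end at multiple places, in assemblies whose reads span kilobases. That rules against chimeras for those sequences, and against leftover contaminants too.

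What do we run out of? Mostly, we lose exact matches in old families. At 10% divergence from consensus, only about 12% of copies retain a given 20-mer, and about 1.5% retain a 40-mer. We therefore favour young or very abundant repeats, which limits completeness without undermining what we recovered.

So we can conclude that most of the remainder are real human multicopy sequences that our Repbase search doesn't capture, with the Repbase-matching majority showing that the method recovers known repeats. They needn't be new transposon families or absent from the reference genome, since segmental duplications, satellites and multicopy genes would also qualify. We'd classify them using Dfam, gene annotations and the arrangement of their copies, and leave the unaligned minority as unconfirmed.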